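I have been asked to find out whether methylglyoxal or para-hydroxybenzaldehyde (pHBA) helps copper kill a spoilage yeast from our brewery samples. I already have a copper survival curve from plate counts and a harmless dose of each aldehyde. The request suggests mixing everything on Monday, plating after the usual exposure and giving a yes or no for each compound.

A quick "no" could discard a compound that works on another schedule. In *Mycobacterium tuberculosis*, pHBA seems protective alongside copper yet increases killing given 24 hours earlier. Methylglyoxal does the reverse, sensitizing alongside copper and protecting as a pretreatment. Evidence for protection is slight, and I cannot assume yeast behaves similarly. I will therefore add each aldehyde either a day early or with copper, matching controls to each timing. If log10(combination / aldehyde only) − log10(copper only / untreated) stays negative across independent runs, I will report sensitization for that schedule.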